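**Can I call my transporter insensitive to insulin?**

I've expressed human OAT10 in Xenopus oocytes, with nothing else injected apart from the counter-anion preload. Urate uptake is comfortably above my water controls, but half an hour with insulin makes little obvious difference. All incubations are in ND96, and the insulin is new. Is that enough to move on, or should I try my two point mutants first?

**Best answer:** Repeat it without external potassium first. You're depending on the oocyte's own receptor, and ND96's 2 mM K⁺ can make a substantial insulin effect look absent.

Do both pretreatment and uptake in 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Keep an ND96 arm, with untreated and water controls for each solution, and verify that phospho-Akt rises before trusting a negative.

For your mutants, compare background-corrected absolute gains as well as fold changes. Dropping potassium can move baselines differently and reorder constructs, so always state the buffer.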